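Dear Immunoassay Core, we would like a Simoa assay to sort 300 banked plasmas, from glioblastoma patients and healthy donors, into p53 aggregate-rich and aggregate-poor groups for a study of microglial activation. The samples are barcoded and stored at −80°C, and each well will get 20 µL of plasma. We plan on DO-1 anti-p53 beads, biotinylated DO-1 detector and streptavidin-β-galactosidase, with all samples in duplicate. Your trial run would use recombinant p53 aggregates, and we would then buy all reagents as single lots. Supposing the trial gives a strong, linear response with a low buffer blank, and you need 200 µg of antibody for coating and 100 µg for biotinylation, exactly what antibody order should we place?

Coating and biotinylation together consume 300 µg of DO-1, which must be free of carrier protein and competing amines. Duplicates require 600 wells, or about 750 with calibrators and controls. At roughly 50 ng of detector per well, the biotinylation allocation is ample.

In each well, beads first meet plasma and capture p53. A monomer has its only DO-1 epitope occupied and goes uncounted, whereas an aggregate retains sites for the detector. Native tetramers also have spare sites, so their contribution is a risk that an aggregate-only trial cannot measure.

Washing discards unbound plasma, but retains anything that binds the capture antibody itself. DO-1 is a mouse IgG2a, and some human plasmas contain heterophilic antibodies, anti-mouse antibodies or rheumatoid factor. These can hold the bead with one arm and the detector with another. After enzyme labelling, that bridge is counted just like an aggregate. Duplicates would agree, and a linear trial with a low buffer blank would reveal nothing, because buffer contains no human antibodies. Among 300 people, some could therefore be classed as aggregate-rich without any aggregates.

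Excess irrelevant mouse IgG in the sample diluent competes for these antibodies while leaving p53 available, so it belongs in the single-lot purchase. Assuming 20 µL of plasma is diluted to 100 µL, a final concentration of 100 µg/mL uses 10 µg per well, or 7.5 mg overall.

When detector reaches a blocked, washed bead, however, any captured native tetramer is still there with spare DO-1 sites. It binds detector, gains enzyme and lights a microwell just as an aggregate does. Could its share be subtracted afterwards? Each donor has an unknown amount, so no standard would supply the correction. The distinction has to be made at binding. PAb240 offers that, since its epitope is hidden in folded p53 and exposed by unfolding, although unfolded monomers may register too.

These principles identify the risk without giving its size, which only experiments in plasma reveal, and the evidence from those is still limited. There, DO-1 detection tends to leave healthy donors almost level with glioblastoma patients, presumably through native dimers and tetramers. PAb240 usually leaves controls much lower than patients, even though it looks weaker on recombinant aggregates.

Order 200 µg of DO-1 for capture and 100 µg of PAb240 for detection, both free of carrier and amines, because DO-1 alone risks sorting by normal p53. Include 10 mg of mouse IgG for blocking, and verify the pair on roughly ten plasmas from each group before the single-lot purchase.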